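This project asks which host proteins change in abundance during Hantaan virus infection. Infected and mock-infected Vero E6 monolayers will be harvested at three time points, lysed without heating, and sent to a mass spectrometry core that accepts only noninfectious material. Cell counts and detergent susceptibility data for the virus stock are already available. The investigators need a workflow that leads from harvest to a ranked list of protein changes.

The customary choice of 1% SDS, justified by stock susceptibility, could send live virus to the core, because infected monolayers can withstand it unheated. We will instead evaluate 0.5% NP-40 for 30 minutes, which is milder but has better, though limited, support. Infected cells at our maximum load will receive the minimum volume of complete buffer. After detergent removal, lysates will be cultured for at least 7–9 days and supernatants examined by immunostained plaque assay. Saline-treated and virus-spiked controls must grow, and every treated replicate must be negative. Shipment and protein ranking will follow biosafety approval.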